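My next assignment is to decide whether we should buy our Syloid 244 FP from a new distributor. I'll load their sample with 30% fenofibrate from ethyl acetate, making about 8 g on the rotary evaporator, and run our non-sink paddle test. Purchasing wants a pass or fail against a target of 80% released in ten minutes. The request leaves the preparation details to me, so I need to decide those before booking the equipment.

Ordinarily I'd strip the solvent at 40 °C under vacuum, but that could make me fail perfectly good silica. Fenofibrate comes out of this carrier considerably more slowly after that treatment than after atmospheric boiling, typically by around 25 percentage points. I'd be blaming the distributor for my own processing.

I'll keep the evaporator vented and boil off the ethyl acetate at 77 °C and 50 rpm. The pump goes on only after the visible liquid has disappeared, for 30 minutes below 10 mbar. That is the powder I'll judge against the target.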